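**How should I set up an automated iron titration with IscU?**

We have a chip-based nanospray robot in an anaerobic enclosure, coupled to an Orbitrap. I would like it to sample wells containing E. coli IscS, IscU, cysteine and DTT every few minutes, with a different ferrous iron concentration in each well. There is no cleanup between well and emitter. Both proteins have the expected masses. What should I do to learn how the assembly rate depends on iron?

Most people would fill the plate with ammonium acetate, but that buffer suppresses the IscS-driven reaction you want to time. Your curve might level off because sulfur arrives slowly, and you could misread that as iron saturation. Acetate might also compete for iron, although that explanation is unproven. Sampling at intervals does not help, because the wells still contain the spray buffer.

Make up the proteins and reactions in oxygen-free 200 mM ammonium formate adjusted to pH 8.0. Begin with 10 µM IscU and 0.2 µM IscS. Resist raising the enzyme, as the resulting +32 Da sulfur adducts obscure the product.

Bear in mind that formate only reduces the problem. Before running the plate, monitor assembly anaerobically by circular dichroism or at 456 nm, both in formate and in 50 mM Tris with 150 mM NaCl at pH 8.0. Do this at low and high iron. The formate-to-Tris ratio of starting slopes shows how much activity survives at each end. Then overlay the robot's cluster-bound fractions on the optical time courses, and label your fitted parameters as formate values.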